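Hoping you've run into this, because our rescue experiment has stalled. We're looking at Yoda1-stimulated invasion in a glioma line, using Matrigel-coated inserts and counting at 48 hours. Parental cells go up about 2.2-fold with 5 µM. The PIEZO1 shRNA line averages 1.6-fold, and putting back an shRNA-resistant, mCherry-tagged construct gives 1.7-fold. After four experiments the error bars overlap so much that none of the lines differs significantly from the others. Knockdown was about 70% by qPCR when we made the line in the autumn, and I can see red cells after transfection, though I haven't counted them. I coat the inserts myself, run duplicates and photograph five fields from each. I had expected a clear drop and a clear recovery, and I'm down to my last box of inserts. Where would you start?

I would leave the inserts in the box and check the three lines with a Yoda1 calcium assay first. My best bet is that too few cells express the rescue construct, on top of a partial knockdown. You are also trying to resolve 1.6-fold from 2.2-fold, which duplicate hand-coated inserts will struggle to do.

1. Count the red cells, ideally by flow cytometry. PIEZO1 plasmids are large and often transfect poorly. If 20% of cells were fully rescued, you would expect only about 1.7-fold, just what you see. If the fraction is low, sort for moderate expressers or select a stable pool.
2. Repeat the qPCR, since shRNA expression can fade with passage. Even the original 30% residual transcript could support a substantial response. If knockdown has slipped, thaw an early vial and reselect.
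3. Load with Fluo-4 and image for a few minutes after adding 5 µM Yoda1, including a non-targeting shRNA control. Comparing red cells with their non-red neighbours tests rescue within one dish. If knockdown cells respond like controls, you need stronger depletion, such as CRISPR knockout. If their response is reduced but red cells do no better, sequence the construct and check its localisation.

Return to invasion only once calcium shows a clear drop and recovery. Coat all inserts for a run from one ice-cold Matrigel dilution, use triplicates and count stained nuclei across the whole membrane. Shorten to 24 hours if enough cells cross, and count a parallel plate to catch growth differences. Analyse log counts with experiment as a block, testing whether the Yoda1 effect differs between lines, and use your existing variance to check that one box is enough.

If it isn't, spend the inserts on control versus knockdown and show rescue by calcium, recognising that this establishes rescue of channel function only. If you kept the old membranes, recount them in full, which may tighten your data for free.

If Yoda1 still increases invasion once the calcium response is gone, it may be acting partly through other routes during the long exposure, leaving less for your construct to rescue. Its slow effects often disappear with PIEZO1 loss, but this varies between systems, so test validated null clones before calling any remaining invasion off-target.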